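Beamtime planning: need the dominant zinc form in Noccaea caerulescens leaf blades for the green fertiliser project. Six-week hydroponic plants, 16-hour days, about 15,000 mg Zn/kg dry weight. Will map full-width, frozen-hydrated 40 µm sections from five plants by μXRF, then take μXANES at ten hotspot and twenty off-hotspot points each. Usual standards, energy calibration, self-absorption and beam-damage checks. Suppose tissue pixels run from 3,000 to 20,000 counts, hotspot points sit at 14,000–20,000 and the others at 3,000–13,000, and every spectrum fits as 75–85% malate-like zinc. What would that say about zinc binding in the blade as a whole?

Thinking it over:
The blade's overall speciation is an average weighted by zinc content, so I should ask whether my points represent where the zinc actually sits. A third of them are hotspots, probably epidermal vacuoles, which may overrepresent that tissue. But the two sets together span 3,000 to 20,000 counts, virtually the whole tissue range, and the gap from 13,000 to 14,000 is hardly a plausible home for different chemistry. If every class gives 75 to 85%, any weighting gives 75 to 85%. Even an unsampled pool holding a tenth of the zinc, with none malate-like, would only pull 80% down to 72%.

Could the section thickness be hiding something? Forty micrometres will superimpose wall, cytoplasm and vacuole, so uniform spectra don't prove uniform compartments. That mixing is harmless for a whole-blade question, though, because each contributes roughly according to its zinc. Full-width sections from five plants cover the tissue types, freezing limits redistribution, and damage and self-absorption are already being checked.

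Is the answer chemically reasonable? Fifteen grams per kilogram is about 230 mmol per kilogram dry weight, or some 30 to 40 mM in tissue water. Thiols and nicotianamine are far too scarce to bind most of that, whereas vacuolar organic acids can reach that concentration or more in this species. The remaining limit is spectral resemblance. Zinc malate, other weak carboxylate complexes and hydrated zinc all have similar oxygen coordination, so I should keep the word "like" and avoid claiming one particular molecule. That still distinguishes this pool from sulfur-bound zinc or a tetrahedral phosphate deposit.

I would read the result as showing that roughly four-fifths of the zinc throughout these blades is in an oxygen-coordinated, malate-like form, consistent with vacuolar organic acid storage. The hotspots hold more of the same form. I'd be confident about that dominance for these six-week hydroponic plants, somewhat less so about the exact percentage given fitting uncertainty, and I'll go ahead with the sampling as planned.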